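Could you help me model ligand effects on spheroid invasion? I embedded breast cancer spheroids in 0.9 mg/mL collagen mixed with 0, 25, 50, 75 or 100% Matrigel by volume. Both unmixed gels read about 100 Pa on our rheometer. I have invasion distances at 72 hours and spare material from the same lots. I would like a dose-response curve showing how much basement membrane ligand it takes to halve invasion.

Before fitting that curve, measure your blends, because they probably differ mechanically. Your three mixtures contain just 0.68, 0.45 and 0.23 mg/mL collagen. Stiffness falls faster than concentration, and diluted Matrigel is unlikely to make up for a sparse, disconnected fibril network. I would expect G′ to hold at 25% and drop below both pure gels at 50% and 75%, though support for those exact positions is slim.

First, recast every composition in triplicate. Set each on the rheometer for 30 minutes at 37 °C and read G′ at 1 Hz and 1% strain.

Second, examine fibril length and branching by confocal reflection, beside collagen diluted equally with buffer.

Third, plot invasion alongside those measurements. If 0% and 25% agree in stiffness and architecture, they give your cleanest ligand comparison. In softened blends, ligands, stiffness and connectivity change together, so a halving dose could not be credited to ligands.

Finally, repeat the series using concentrated collagen stock to keep its final concentration constant. Check G′ again before fitting, since Matrigel may now stiffen the gels.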